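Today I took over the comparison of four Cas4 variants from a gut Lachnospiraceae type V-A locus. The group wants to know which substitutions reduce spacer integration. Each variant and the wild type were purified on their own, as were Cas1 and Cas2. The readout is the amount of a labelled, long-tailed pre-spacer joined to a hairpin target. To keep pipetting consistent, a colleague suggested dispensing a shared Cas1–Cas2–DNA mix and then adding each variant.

What does a variant need in order to show its activity? It needs time with the DNA while Cas1 is absent. Cas1 can suppress type V-A Cas4, so that shared mix could leave even the wild type without product, and I would learn nothing about the substitutions.

I will dispense only the pre-spacer, at 10 nM, in magnesium buffer with 1 mM DTT. Each Cas4 goes in at around 5 µM for 30 minutes at 18 °C. I will settle the exact conditions with a wild-type titration and time course, since overdigestion would also erase the signal. The shared mix can follow, supplying 1 µM Cas1, 5–10 µM Cas2 and 150 nM hairpin for 30 minutes at 30 °C. EDTA and proteinase K will end the reaction.

I cannot assume our proteins behave like the single system where this is known, so I will first compare both orders with wild type. I also want a no-Cas4 lane, a catalytically dead Cas4 to reveal contaminating nucleases, and a pre-trimmed substrate to verify the integrase.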